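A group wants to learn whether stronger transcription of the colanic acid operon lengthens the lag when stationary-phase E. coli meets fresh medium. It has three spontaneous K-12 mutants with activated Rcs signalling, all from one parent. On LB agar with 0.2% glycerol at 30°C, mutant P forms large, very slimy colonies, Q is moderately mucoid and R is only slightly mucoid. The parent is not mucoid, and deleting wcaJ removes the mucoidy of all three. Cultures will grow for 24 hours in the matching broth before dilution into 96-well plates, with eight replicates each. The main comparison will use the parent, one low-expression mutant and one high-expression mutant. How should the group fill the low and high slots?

Let's begin with what has been observed. The mutants differ in sliminess on agar, and deleting wcaJ removes the slime. That makes colanic acid the likely material, so an unrelated polysaccharide is little worry. It does not tell us how strongly each strain transcribes the operon.

It is tempting to call R low and P high, since more transcription often yields more polymer. But slime also depends on sugar precursor supply, export and colony growth. These spontaneous mutants may activate Rcs through different lesions, and an envelope or metabolic defect could raise signalling while limiting polymer production. R could therefore transcribe heavily and still look fairly dry.

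Now consider which cells enter the experiment. They will have spent 24 hours in broth, whereas the ranking comes from colonies. Matching the medium removes most concern about ingredients, but Rcs responds to envelope conditions, which can differ between a surface and a stationary liquid culture. The order could change.

Would the rest of the design protect us? The shared parent limits background differences, and eight replicates should control well-to-well noise. Neither repairs a wrong label. If the slots were reversed, the group could obtain a very precise result and read it backwards. With only four strains, measuring the variable of interest is cheap by comparison.

I would therefore fill the slots by measured transcript level. Grow three independent cultures of the parent and each mutant exactly as planned, harvest at the time of dilution, and run RT-qPCR on an early operon gene such as wza, normalised to references stable in stationary phase. Take the lowest and highest mutants, provided their separation clearly exceeds the variation between cultures. I am confident in this way of choosing, though only mildly expect it to return R and P. Any lag difference will then be an association with transcription, because Rcs controls many other genes too.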